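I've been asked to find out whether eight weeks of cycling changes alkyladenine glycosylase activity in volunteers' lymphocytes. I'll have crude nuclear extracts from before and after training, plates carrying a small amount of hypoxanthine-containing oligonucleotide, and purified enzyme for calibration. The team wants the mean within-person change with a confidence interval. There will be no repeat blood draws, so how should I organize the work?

A paired difference is only useful if my readings track enzyme activity. For uracil glycosylase in HepG2 extract, immobilized substrate gives falsely low readings that sink further with extra protein, even with a flawless calibration. I can't assume my assay suffers equally, but if it does, a training effect could vanish from view.

Herring sperm DNA at 1 µg/ml corrects the uracil assay, and with competitor present, alkyladenine glycosylase activity is proportional to at least 10 µg of extract per well. That makes it my starting buffer.

Before thawing study samples, I'll use spare lymphocyte extract at 0.3, 1, 3, 6 and 10 µg, with and without competitor, on a single plate. Purified enzyme and lesion-free substrate will get both treatments too. I'm looking for a gain in lesion-specific cleavage with no displacement of the standard curve.

Given that, I'll keep competitor in all wells, fix one load inside the proportional range, plate each volunteer's two samples together and calculate the mean change and interval from those pairs.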